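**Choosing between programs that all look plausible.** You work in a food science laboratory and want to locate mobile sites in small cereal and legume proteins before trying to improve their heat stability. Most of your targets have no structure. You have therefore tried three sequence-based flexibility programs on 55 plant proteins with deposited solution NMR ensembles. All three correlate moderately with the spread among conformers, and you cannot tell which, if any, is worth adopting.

**Likely cause.** All three may be recognizing loops, which generally vary more than helices and strands. That alone gives a positive correlation, even after you correct for disorder and floppy termini. An established program may do no better than a secondary structure prediction.

**Remedy.**

1. Remove rigid-body motion from the reference. Fit conformers in sliding ten-residue windows, and give each residue its mean RMSD over all windows covering it.
2. Make a baseline from PSIPRED, with helix = 1, strand = 2 and coil = 3. Avoid observed assignments, which the programs cannot see. If you try all six orderings, choose among them on separate training proteins.
3. Obtain a Spearman coefficient for every method in every protein by averaging tied ranks and taking the Pearson correlation of the ranks. Include a disorder predictor and DynaMine, converted to 1−S².
4. Make the deciding comparison. Subtract the baseline's coefficient from each candidate's, protein by protein. Report median coefficients, the median difference and a Wilcoxon signed-rank test. Credit a program with added skill only if it is significantly ahead. Include secondary structure in any partial correlation too.
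5. Find out what is attainable by scoring CABSflex, started from one conformer per protein. Expect roughly 0.7 even with the structure supplied. Tabulate the share of proteins reaching 0.6, which is very good, and 0.7, which is excellent.
6. Examine strongly negative cases for cofactors or disulfides, the latter being common in small seed proteins. Plot the programs' scores against one another, and cross-validate a combination if their strengths differ.

**Limits.** These landmarks rest on limited evidence from chains of about 50–150 residues. For longer or mostly disordered proteins, check them using step 5. Sparse restraints also widen ensembles, so obtain relaxation data before inferring the size or speed of motions.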